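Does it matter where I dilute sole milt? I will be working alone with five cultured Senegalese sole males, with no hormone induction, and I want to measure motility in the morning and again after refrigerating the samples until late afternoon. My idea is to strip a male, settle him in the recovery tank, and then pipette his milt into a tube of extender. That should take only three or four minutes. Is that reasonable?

Most people start by stripping into an empty syringe and diluting once their hands are free. In cultured sole, those few minutes cost you motility and leave fewer samples with any swimming sperm after refrigeration. Reverse the order. Have 200 µl of modified Leibovitz already in a 1 ml syringe and pull 50 µl of milt straight into it, urine and all. Set it on ice, and then see to the fish. Take your morning reading promptly, aiming for within half an hour, and keep what remains at 4°C for the afternoon.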